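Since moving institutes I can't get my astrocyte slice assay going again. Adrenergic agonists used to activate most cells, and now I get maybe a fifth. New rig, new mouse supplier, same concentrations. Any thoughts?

My first suspect is that less drug is reaching the cells. A new rig changes dead volume and bath exchange, so the same brief application can give a much lower peak concentration. Run dye through the line and time it, aim for about 2 to 3 mL/min, and apply long enough to reach a plateau. Make the agonist fresh too. Norepinephrine oxidizes quickly in warm, bubbled ACSF, so dilute it just before use, shield it from light and include about 100 µM ascorbate.

Next is slice health, since the slicer, water and gas have probably changed as well. Check osmolarity, bubbled pH (7.3 to 7.4), blade vibration and the actual chamber temperature against your old conditions. Swollen cells or bright, static astrocytes point this way. Image at least 30 to 50 µm below the surface.

Third is detection. A noisier rig can push real responses below your old threshold, while excess light can damage cells. Average the traces from your "nonresponders". If there's a drug-locked bump, revisit the imaging settings and threshold. Compare indicator loading or expression with an old movie too.

The mice come last, unless their age or substrain changed. Match both, along with time of day, and allow a week or two after shipping. If the new institute has you using xylazine or medetomidine before slicing, ask about returning to your old anesthetic, since both are adrenergic agonists.

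The quickest way to separate these is one session with fresh 10 to 20 µM norepinephrine in the bath for three minutes, followed by local puffs of norepinephrine and then 100 µM ATP on a fresh slice. If only the puffs work, it's delivery. If ATP works but norepinephrine never does, look at the drug stock and then the animals. If everything fails, it's health or detection. Should that leave it unclear, image a neighboring lab's slices on your rig and yours on theirs.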